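Dear student,

An ingredient that drives a process can spoil it when supplied too generously. Blood vessels grown on chips become tumour-like when a third of their medium comes from tumour cultures. At two-thirds, a tumour marker climbs further, but the vessels no longer carry fluid reliably, probably through overstimulation.

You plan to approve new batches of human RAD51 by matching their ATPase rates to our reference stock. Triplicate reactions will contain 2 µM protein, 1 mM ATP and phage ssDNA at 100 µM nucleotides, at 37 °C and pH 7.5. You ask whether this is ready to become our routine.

You too have chosen a heavy dose of stimulus, and such doses can overshoot. Your tumour medium is the DNA, at 50 nucleotides per protomer. Although the mechanism needn't be shared, that much DNA slows good RAD51, and a poor batch that slows less could pass.

RAD51 activity peaks and then declines as ssDNA rises, enough to make wild type resemble a variant with little over half its turnover. Please start at 6 µM nucleotides, or three per protomer, and titrate both stocks from 0 to 30 per protomer. If a batch peaks later, recheck its concentration and test its DNA binding. Approve it only if it matches the reference at the reference's own peak.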